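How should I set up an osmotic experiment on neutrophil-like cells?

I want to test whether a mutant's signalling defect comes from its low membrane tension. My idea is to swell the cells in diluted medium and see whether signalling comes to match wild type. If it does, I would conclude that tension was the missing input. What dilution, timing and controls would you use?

Half-strength medium is a reasonable start, but a rescue won't support that conclusion by itself. Differentiated HL-60 cells lacking WAVE start with low tension and swell to about double their volume in that medium. Their excess Rac signalling falls into line with wild type in the same medium. Yet at 3–15 minutes, tether force, the standard measure of apparent tension, shows no detectable lasting rise.

Not every lab gets the same result, so check your own cells. This procedure is workable, although it hasn't been compared with other approaches.

1. Prepare deionized water containing your medium's supplements, for example 0.2% BSA and 10 nM fMLP, so that you don't dilute those too.
2. Decide on the smallest force increase that would matter to your hypothesis.
3. In isotonic medium, measure cell volume and pull a thin membrane tube from each cell, recording the force that holds it.
4. Add an equal volume of the supplemented water. Remeasure the same cells at 3–15 minutes, making sure you cover your whole signalling window, and confirm that they swell.
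5. Repeat with an addition of isotonic medium as a sham.
6. Apply a treatment known to change tether force, to show that your setup can detect a change.
7. Calculate the force change after dilution minus the change after sham, with a confidence interval.

That last comparison matters most. If force rises clearly above sham, use that dilution and timing, and control for other osmotic effects such as lower ionic strength.

If the positive control works and the interval excludes a meaningful rise, try a stronger dilution and remeasure in intact cells. A flat result doesn't tell you why force stayed flat, and it doesn't eliminate tension sensors.

Anything else is inconclusive, so improve the measurement before you interpret the rescue.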